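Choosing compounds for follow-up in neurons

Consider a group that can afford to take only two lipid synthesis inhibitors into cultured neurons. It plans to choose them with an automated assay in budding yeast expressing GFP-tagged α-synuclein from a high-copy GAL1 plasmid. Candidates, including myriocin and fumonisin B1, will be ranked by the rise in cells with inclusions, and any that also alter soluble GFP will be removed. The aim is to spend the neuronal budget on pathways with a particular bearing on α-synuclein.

The shortlist depends above all on what the counterscreen can detect. Soluble GFP stays diffuse in 1 µM myriocin or 5 µM fumonisin B1, while α-synuclein forms inclusions in roughly four fifths of cells. Both drugs would therefore pass as strong, selective hits. Yet both also cause inclusions in most cells expressing GFP with a short plasma membrane anchor, probably because they disturb the traffic of plasma membrane proteins at large. The counterscreen must include such a protein.

1. Append the membrane-anchoring tail of Ste18 or Ras2 to the C terminus of GFP. Verify that it lines the plasma membrane in untreated wild-type cells.
2. Express anchored GFP, soluble GFP and tagged α-synuclein at similar levels, and test each with and without every candidate. Soluble GFP still accounts for GFP expression itself. Add empty vector, because both sphingolipid drugs slow growth independently of any construct.
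3. Image after 6 hours of galactose induction. For each protein, compare the fraction of cells with inclusions in treated and untreated wells.
4. Spot tenfold dilutions on galactose plates with and without compound, and read them after 3 days at 30°C. Assess growth separately from localization. With fumonisin B1, expect anchored GFP to impair growth substantially as well.
5. Where both anchored GFP and α-synuclein impair growth, begin by matching their measured abundance and comparing their ratios of treated to untreated growth. Only the additional α-synuclein defect is a candidate for a specific effect. Even this remains tentative, as the two proteins need not respond through one mechanism.

Whether anchored GFP behaves this way in mammalian cells has yet to be settled, so the neuronal experiments should carry an anchored control of their own.

Give priority to compounds that affect α-synuclein while anchored GFP reaches the membrane and remains unaffected. When a compound affects both similarly, do not award it a place on the grounds that this readout is specific to α-synuclein.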